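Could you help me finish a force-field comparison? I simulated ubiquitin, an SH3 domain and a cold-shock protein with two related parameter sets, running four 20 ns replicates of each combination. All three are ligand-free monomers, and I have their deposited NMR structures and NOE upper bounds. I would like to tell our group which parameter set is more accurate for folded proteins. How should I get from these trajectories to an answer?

The usual approach is to score every run and apply a t-test, but it inflates violations when runs visit different conformations, because NOEs reflect an ensemble. Its error bars also omit variation between proteins, which can exceed the force-field effect.

1. Pool your four replicates for each restraint as R = [mean(r^−p)]^(−1/p), where r is each run's distance averaged with that exponent. Your windows span a few tumbling times, so try both p = 3 and p = 6.
2. Average max(0, R − upper bound) over all restraints, applying pseudoatom corrections only once.
3. Inspect the worst violations. A cluster on one residue may be a misassignment. Make justified corrections for both parameter sets and report both versions.
4. Add J-couplings, hydrogen bonds, surface areas and size-normalized RMSD, since improving one can worsen another.
5. Extend to dozens of proteins. Fit mixed-effects models with force field fixed and protein random, nesting replicates for per-run metrics. Test force field by likelihood ratio, then repeat without each protein and replicate.

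Until then, report only which ensemble better fits each of your three proteins.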